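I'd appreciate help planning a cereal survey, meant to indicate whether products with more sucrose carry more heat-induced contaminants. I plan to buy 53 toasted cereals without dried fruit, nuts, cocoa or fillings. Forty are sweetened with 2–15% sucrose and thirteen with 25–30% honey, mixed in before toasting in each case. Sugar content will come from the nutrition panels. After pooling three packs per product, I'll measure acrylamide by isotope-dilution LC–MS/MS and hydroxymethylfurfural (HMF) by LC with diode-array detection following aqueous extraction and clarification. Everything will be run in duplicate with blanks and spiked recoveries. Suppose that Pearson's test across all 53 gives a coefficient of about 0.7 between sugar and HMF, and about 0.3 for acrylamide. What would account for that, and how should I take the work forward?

The honey cereals could account for both correlations, so the pooled result wouldn't show that more sucrose means more contaminants. Analyse the forty sucrose products separately.

Honey is roughly 80% sugar, so those thirteen recipes contain about 20–24% added sugar, above the entire sucrose range. Nutrition panels report total sugars, which hides the difference in type. Honey supplies mainly fructose and glucose, along with acidity and some preformed HMF. Fructose readily forms HMF during toasting, and both sugars react with asparagine to form acrylamide, whereas sucrose must first break down. A cluster with high sugar and high HMF could therefore give 0.7 with no trend within either group. The weaker acrylamide correlation fits its greater dependence on grain asparagine and heating.

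Plot the groups in different colours, estimate the sucrose-only slopes with confidence intervals, and report honey products separately. Measure sucrose, glucose and fructose directly, and record grain type and browning. If a trend survives, test causation by toasting one base recipe with graded sucrose under identical conditions.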